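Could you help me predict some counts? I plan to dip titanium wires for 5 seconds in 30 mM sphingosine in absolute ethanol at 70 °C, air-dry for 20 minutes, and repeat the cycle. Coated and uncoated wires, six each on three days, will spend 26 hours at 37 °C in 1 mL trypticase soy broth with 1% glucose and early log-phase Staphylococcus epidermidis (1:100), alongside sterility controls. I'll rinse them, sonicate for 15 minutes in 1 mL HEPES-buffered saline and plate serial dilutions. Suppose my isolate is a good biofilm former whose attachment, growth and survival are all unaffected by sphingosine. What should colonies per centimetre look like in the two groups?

A colony count reflects bacteria that stay on the wire through rinsing, come off during sonication and then grow on agar. Sphingosine carried into the sonicate could ordinarily lower counts by killing cells after recovery, but that cannot happen with an isolate whose growth and survival are unaffected.

Only the coated wires meet hot ethanol, so a solvent effect could be mistaken for a coating effect. However, a thin ethanol film evaporates well within 20 minutes, and seconds at 70 °C will not appreciably change titanium's oxide layer. Even a whole microlitre retained would give only 0.1% in the broth, far below an inhibitory concentration. Any degreasing should matter little after 26 hours of protein adsorption and growth.

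The lipid film might also change how biofilm detaches or breaks into clumps. To mimic even a one-log reduction, it would have to cut recovery by 90%, which is unlikely when attachment is normal and both groups receive the same rinsing and sonication.

Both groups should therefore give high, overlapping counts, with a coated-to-uncoated ratio near one and no growth in the sterility controls. A rough estimate for a wire about 1 mm thick is 10^6 to 10^7 CFU per centimetre, depending on the isolate and rinsing, with severalfold scatter between wires and days. For a 1 cm wire sonicated in 1 mL, plating 100 µL of the 10^-3 and 10^-4 dilutions would give roughly 100 to 1,000 and 10 to 100 colonies, respectively, in either group.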